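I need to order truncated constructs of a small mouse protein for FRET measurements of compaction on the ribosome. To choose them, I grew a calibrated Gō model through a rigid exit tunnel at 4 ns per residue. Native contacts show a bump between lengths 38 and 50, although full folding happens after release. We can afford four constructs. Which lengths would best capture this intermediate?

Hold the order until you know that the bump survives slower synthesis. A simulated chain fed into the tunnel faster than it diffuses out can gain native contacts, seemingly by being squeezed together. Folding after release offers no protection, and your stalled constructs would have ample time to lose such contacts.

Run 30 to 50 independent trajectories at both 4 and 40 ns per residue. Plot the average native-contact fraction at each length with confidence intervals. If the curves differ, compare 40 with 400 ns, continuing until a tenfold slowdown changes nothing within error. Timing escape after release gives a rough idea of how slow you may need to go.

Also halt some fast runs at length 44. Contacts that fade as the chain spreads outward would support crowding, which is worth checking because that mechanism is inferred and the size of the bias is not generally known.

Choose constructs from the converged curve. If the bump persists, order one before it, two within it and one beyond it. If it disappears, these simulations give you no reason to target that window.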